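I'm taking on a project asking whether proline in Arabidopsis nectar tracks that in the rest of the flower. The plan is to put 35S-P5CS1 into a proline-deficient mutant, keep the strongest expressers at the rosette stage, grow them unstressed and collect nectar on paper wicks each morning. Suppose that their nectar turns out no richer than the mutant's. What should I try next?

I would have selected for performance at one point in life and demanded it at a later one. When the source can run down in between, an unchanged output needn't say anything about the route from source to output. Repeating the same early screen may just reproduce the disappointment.

Here the source is 35S-driven P5CS, whose expression can die away around flowering, apparently by silencing. I might claim that nectar is insulated from floral proline when floral proline had never risen. I might also discard line after line until none remained.

I'll first measure transcript and proline in inflorescences. If both are high, the nectar result deserves following up as it is. If they have fallen, I'll resow the same lines and water with 100 mM NaCl twice weekly from the onset of flowering through the final collection. That can restore floral proline with no evident added injury to pollen, though why is unknown and the evidence is modest. With mutant and wild type grown both ways, I'll assay at least three inflorescence samples per group. I'll return to the nectar once salted transgenics clearly surpass salted mutants and come near unstressed wild type.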